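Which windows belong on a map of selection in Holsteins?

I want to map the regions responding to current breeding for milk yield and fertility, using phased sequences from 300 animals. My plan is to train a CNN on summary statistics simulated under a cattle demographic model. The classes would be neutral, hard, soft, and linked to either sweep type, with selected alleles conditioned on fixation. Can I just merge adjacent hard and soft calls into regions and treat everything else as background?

Many alleles favored by current breeding won't have fixed, and your training set has no examples of them. With simulated Anopheles, that kind of CNN misses roughly four in five partial hard sweeps sitting right in the middle of the window. The usual label is linked, while soft is uncommon. They may look like the edges of finished sweeps, or the linked classes may soak up any faint or unfamiliar signal.

Different labs get different answers, so see whether it happens under your cattle model:

1. Simulate a few hundred central hard sweeps apiece at final frequencies of 0.3, 0.6 and 0.9.
2. Classify them together with fixed sweeps and neutral windows, and tally the labels by frequency.
3. If they often land in the wrong class, add partial hard, partial soft and their respective linked classes. Use 2,000 simulations for each of the nine, ending partial sweeps at 0.20 to 0.99. Put the selected site in the middle of 11 subwindows, or in a random flanking one for linked examples.

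Compare the two models on unseen simulations. If nine classes improve detection without much cost in false positives or on the original five, switch models and put the partial calls on your map too.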